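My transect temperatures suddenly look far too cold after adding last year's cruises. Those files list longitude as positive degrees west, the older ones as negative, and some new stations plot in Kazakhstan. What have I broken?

You've mixed two longitude conventions, and it's very likely that nothing is lost. Your software reads positive as east, so a station at 60°W lands at 60°E, in Kazakhstan. Go back to the raw files and, for last year's cruises only, set longitude to minus its absolute value on import. That is safe to run twice, provided all those stations really are west of Greenwich. Keep the original column, and don't subtract 360, which is the fix for a different convention.

Then rebuild everything that depends on position, including distance along the transect, station selection, gridding and any satellite or climatology matches. Delete cached intermediate files so the old positions can't creep back in. The wrong sign could explain the cold if you extract temperatures by position, since you'd be getting land values or fill values. It could also have stretched the interpolation or dropped the new stations from your transect.

It can't change a measured temperature, though, so replot the map and then overlay raw temperature profiles from old and new cruises at one shared station. If they look comparable and the rebuilt section looks normal, you're done.

If it's still too cold, the new files probably differ in other ways too. Check the minimum temperature in each file first, because missing values such as -999, -99 or zero drag averages down and need converting to NA. Next check the depth sign and units, since a reversed sign can let deep water through a surface filter, and confirm that the temperature column was matched by name. If all that is clean, compare the same months, making sure day and month weren't swapped. Cold that survives those checks may be real, and satellite surface temperatures for the cruise dates will give you an independent test.

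Finally, add an import check that stops the script whenever a station falls outside your survey area or a temperature falls outside about -2 to 35°C.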